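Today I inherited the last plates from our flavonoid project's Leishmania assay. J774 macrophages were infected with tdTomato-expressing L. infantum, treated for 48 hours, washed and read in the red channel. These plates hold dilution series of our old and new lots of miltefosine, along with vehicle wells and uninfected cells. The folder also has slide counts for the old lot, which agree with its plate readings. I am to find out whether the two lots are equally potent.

Before fitting anything, I should ask whether the red light could come from something besides parasites. That happens with flavonol aglycones such as galangin and fisetin. At tens of micromolar, they can give macrophage cultures a background that survives washing and blank subtraction, so inhibition looks too weak. Their IC50s have to come from counting stained amastigotes.

These wells received only miltefosine, however. It has no fluorophore to add light to this channel, and the counts on file already support the reporter. I can use the readings without making more slides.

I will subtract the uninfected-cell background and calculate inhibition at each dose as 100 × (1 − treated signal/vehicle signal), using the vehicle wells on the same plate. After confirming that both series bracket 50%, I will fit each by nonlinear regression. Then I will report the two IC50s and their ratio with a confidence interval. A ratio near one, with an interval inside our normal assay variation, will support switching to the new lot.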